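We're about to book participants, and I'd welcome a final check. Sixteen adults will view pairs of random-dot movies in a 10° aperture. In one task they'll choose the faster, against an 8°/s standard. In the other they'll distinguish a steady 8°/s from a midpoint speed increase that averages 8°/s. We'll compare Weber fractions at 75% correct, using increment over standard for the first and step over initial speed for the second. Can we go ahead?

Matching the averages leaves your two alternatives unequal at both ends. That gives people a way to be right without perceiving the event of interest, and if your score measures the event, it can misrepresent how fine a distinction they made.

Take a participant whose ordinary threshold is 9.6 against 8°/s, a fraction of 0.20. Just by watching how the movies finish, she reaches threshold on a step from 6.4 to 9.6. Your formula awards her 3.2/6.4, or 0.50, and you would report that change detection is two and a half times worse, although she made the same discrimination twice.

Keep the stimuli, but amend the analysis before you start. For a step that straddles the standard, the fraction to compare is (end speed − 8)/8. Fit accuracy against that, read it at 75%, and pair it with each person's ordinary fraction. Give their ratio with a confidence interval, and list the full step separately under its own label. Claim a deficit only if it survives on the end-speed scale.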